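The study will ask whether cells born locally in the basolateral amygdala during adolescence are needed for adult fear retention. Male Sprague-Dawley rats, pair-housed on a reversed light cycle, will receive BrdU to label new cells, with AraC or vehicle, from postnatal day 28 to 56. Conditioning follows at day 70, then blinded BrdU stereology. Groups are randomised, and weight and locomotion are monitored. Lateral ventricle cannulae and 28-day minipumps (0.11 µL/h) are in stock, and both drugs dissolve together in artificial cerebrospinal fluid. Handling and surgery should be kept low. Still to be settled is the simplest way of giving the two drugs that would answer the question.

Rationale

The delivery route has to support a claim about one nucleus while keeping surgery to a single session. Putting both drugs in the same reservoir helps, since it spares four weeks of injections. BrdU is not an inert label and can itself impair dividing cells, but both groups receive the same dose, so the comparison still isolates the addition of AraC. Separate delivery would gain little.

Growth also deserves thought, because the rats will roughly triple in weight and a tip fixed to the skull can shift relative to its target. Pumps of this capacity are small enough for juveniles, and catheter slack, age-appropriate coordinates and terminal placement histology should accommodate the change. Neither this nor the two-week interval before conditioning, which allows acute drug effects to subside, decides the route.

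What does decide it is where ventricular fluid goes. The stocked cannulae would expose the subventricular zone and hippocampus to AraC, probably more strongly than the amygdala. Loss of adolescent hippocampal neurogenesis could itself alter fear retention, with weight and locomotion entirely normal. Ventricular BrdU would also label precursors elsewhere that might later migrate inward. Fewer labelled amygdala cells alongside poorer retention would therefore establish neither local birth nor local necessity, however carefully the counting was blinded. Systemic dosing shares these weaknesses.

The study will therefore use bilateral cannulae aimed at the basolateral amygdala, each fed by its own stocked pump containing BrdU with or without AraC, all implanted in one operation. Matched vehicle implants will control for tissue injury. Because the temporal horn of the ventricle lies nearby, spread remains a risk, so a small pilot will first identify a dose that suppresses amygdala labelling without neuronal loss while sparing Ki-67 counts in the dentate gyrus and subventricular zone. Confidence is high that ventricular delivery cannot answer the question, and moderate that local infusion can be confined well enough. Any resulting conclusion will concern locally dividing cells, including glia.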